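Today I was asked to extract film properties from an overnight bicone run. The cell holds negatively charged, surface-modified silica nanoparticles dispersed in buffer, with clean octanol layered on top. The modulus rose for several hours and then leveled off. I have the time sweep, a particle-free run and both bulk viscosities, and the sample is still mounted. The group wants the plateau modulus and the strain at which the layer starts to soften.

I'll start by comparing the plateau signal with the particle-free run and applying the usual correction for drag from both liquids, since that determines the modulus I report.

Is there any reason to distrust the rise? There would be if dense particles were dispersed in the upper octanol. Water entering that oil can aggregate them, and they can land on the interface and mimic a film even when it repels them. But my silica is in the buffer, underneath. Any aggregates will sink toward the floor of the cell, away from the interface. I therefore have no need for dried octanol or a series of settling tests at different water contents.

Provided the signal is well above the blank, I'll average the corrected storage and loss moduli over the plateau. Then I'll increase the strain amplitude at fixed frequency and note where the storage modulus leaves its constant range, confirming that the overnight strain lay within it. I'll report these as properties of the interfacial layer, along with its age, pH and temperature.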